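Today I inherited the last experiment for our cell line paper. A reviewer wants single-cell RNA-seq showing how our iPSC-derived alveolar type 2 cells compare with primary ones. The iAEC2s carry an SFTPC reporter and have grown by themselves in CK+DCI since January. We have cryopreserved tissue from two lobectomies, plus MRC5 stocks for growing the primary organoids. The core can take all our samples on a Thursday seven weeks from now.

My first instinct is to set up identical inserts on one day. But the support my primary cells require would alter the line I'm describing. A week beside MRC5 costs iAEC2s SFTPC expression and leaves a fraction in a KRT5-negative, KRT17-positive state. I'd be showing the reviewer an unfairly poor match. The line stays on its own.

Nor can they share a start date, since iAEC2s fill a well in about a third of the time. Three Thursdays before capture, I'll seed 5,000 primary cells with 50,000 fibroblasts per insert and leave them unpassaged. One Thursday before, I'll plate iAEC2s in droplets at 400 cells/µL and in fibroblast-free inserts at 10,000 each.

On the day, I'll add uncultured cells from both donors and sort for viability, plus EPCAM for cocultures. Gating on the reporter would conceal drift, so I'll only record it. Our response must acknowledge the unequal feeders and durations.

These expectations rest on limited evidence. I'll use the spare weeks to time growth and test SFTPC and KRT17 with and without MRC5.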